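Three batches of polymer particles come out the same size, and you might conclude that the recipe determines that size. But move to another model of magnetic stirrer, at the same speed setting, and the size can shift substantially, possibly because the motor or coupling differs. The batches agreed while sharing a machine. Repeats tell you nothing about a factor they all hold constant.

Now take that to the seashore.

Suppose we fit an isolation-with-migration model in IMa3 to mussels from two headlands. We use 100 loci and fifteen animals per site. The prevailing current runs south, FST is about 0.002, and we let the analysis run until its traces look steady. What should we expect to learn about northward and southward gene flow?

Notice that steadiness is being judged from within, and a process can be steady around a value peculiar to its own setup. Our run is the stirrer, and successive stretches of its trace are the batches. We might get a convincing southward excess and credit the current, when another run would point north.

So expect signs of extensive mixing, but don't count on a direction. In G-PhoCS, which fits similar models, both size and direction can change between runs beyond about one effective migrant per generation, probably because the populations are nearly indistinguishable. Whether IMa3 does so here needs checking.

You can standardize on a stirrer, but standardizing on a seed only hides the question. Use at least three seeds and show every result. Analyse matched simulations with one-way and equal two-way migration, also in replicate. Unless your runs agree and those known histories are recovered, describe a high estimate as high gene flow of unresolved direction.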